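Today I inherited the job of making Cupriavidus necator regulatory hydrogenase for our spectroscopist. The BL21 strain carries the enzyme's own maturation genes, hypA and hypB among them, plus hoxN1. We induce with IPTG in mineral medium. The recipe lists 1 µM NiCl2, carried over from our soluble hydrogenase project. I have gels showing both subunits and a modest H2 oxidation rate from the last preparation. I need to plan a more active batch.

My first instinct is to leave the medium alone, since we have a permease and the recipe suits the soluble enzyme. But that enzyme is made by M9 autoinduction, where 1 µM is enough and 25–100 µM is useless or harmful. The IPTG-induced regulatory enzyme can keep gaining activity up to 100 µM, even with a permease. Enzyme, medium and induction all differ, so I cannot say which is responsible.

The gels do not help, because subunits lacking nickel still make bands. I need activity per milligram at each dose.

I will set up three cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, holding induction and harvest constant. I will log final density, purify each sample identically and measure specific H2 oxidation activity. I expect growth to suffer at 500 µM. The big batch gets the smallest dose that reaches the top activity.

Could I just jump to 100 µM? That figure is lightly replicated, and labs disagree, so I should see our own curve before trusting it.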